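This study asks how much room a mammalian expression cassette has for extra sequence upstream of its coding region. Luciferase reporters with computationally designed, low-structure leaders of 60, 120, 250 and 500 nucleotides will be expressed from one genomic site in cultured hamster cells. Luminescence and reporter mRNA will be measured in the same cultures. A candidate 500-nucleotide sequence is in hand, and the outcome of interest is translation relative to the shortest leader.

The usual first move would be to truncate the candidate and regress output on length. However, selection against folding biases composition, so particular motifs can grow in number as the leader grows. In budding yeast, cytosine-rich motifs enriched this way repress initiation and can inflate the apparent cost of length. Truncation also changes the sequence that recruits ribosomes. The analysis will therefore depend chiefly on the first two checks below.

1. We will count motifs in every construct and estimate their expected numbers as length times the product of their base frequencies. Designs containing known repressive motifs or upstream start codons, including at ends and junctions, will be replaced. Without a list for these cells, we will exclude adjacent cytosines as an untested precaution.
2. All leaders must share approximately the first 45 nucleotides and the start codon context, differing only between them.
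3. Replacements will undergo rounds of mutation and selection for low pairing and diverse short subsequences. A partition function covering leader, coding region and 3ʹ UTR must show each version's leader to be almost entirely unpaired.
4. Final motif counts, composition and adenine-rich tracts, which mildly enhance yeast translation, will be reported by length.
5. A second 250-nucleotide leader will be designed independently, with identity to the first near that of shuffled copies. Agreement will not exclude biases common to both designs.
6. A control with a 20-base-pair stem far from the cap will test dependence on scanning.
7. After confirming transcript starts, we will divide luminescence by mRNA and plot it relative to the shortest leader.

The yeast expectation of about a twofold loss over this range has limited support and may not transfer to hamster cells. A much steeper decline, plateau or rebound will trigger a motif search and redesign of the relevant segment at unchanged length. We will attribute such an effect to length only if it survives that replacement.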